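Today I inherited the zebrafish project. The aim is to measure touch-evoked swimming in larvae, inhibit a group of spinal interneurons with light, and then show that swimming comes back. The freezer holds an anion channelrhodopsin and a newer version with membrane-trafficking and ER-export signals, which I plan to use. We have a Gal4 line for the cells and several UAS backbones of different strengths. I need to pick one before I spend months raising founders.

Most people would pair the newer opsin with the strongest backbone. But better surface delivery reduces the expression needed, and too much may alter swimming before illumination, ruining my reference. I will start with a weaker backbone and compare dark-reared carriers with driver-only and effector-only siblings before activating anything. Inhibition by light alone proves nothing about that baseline. If swimming is abnormal, I will exclude stray light and lower expression, raising it only if swimming is normal and silencing poor. This caution comes from one fly circuit, so I must test it in fish.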